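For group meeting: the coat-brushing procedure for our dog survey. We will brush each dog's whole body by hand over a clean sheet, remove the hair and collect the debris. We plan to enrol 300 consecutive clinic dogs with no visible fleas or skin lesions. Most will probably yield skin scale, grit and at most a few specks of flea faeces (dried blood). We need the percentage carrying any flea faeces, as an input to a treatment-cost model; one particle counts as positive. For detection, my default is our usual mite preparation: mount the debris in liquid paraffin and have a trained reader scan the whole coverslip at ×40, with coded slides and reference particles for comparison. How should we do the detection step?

The endpoint is demanding because a single particle decides each dog's result. Whole-body brushing gives that particle a fair chance of being collected, and coded slides limit reader bias. Size is no obstacle either, since specks visible to the eye are easily seen at ×40.

The harder question is whether the reader can tell what a speck is. Liquid paraffin suits mites because they have distinctive anatomy. Intact flea faeces can also be recognisable, as dark red coils or commas, but brushing can break them, and these lightly affected dogs may yield only an irregular dark fragment among many pieces of grit and pigmented scale. Reference particles help with typical forms, but cannot establish that an ambiguous fragment is blood. Even a small error rate would matter. If each dog yielded 50 dark specks and one in 500 were wrongly accepted, about 10% of truly negative dogs would score positive. A stricter reader would instead miss real fragments, and enrolling 300 dogs would remove neither bias.

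Dried blood does have a property that separates it from grit: in water it dissolves and releases a red-brown stain. It does not do this in paraffin, and an oil coating would hinder wetting afterwards. The mite preparation therefore gives up the most useful distinguishing feature. Damp white paper reveals it, spreading a small speck into a larger halo. Paper also accommodates the entire sample, whereas whole-body debris may need several coverslips and coarse grit would stop them lying flat.

The wet test has its own possible errors. Scabs also contain blood, although excluding dogs with skin lesions should make them uncommon. Soil can leave a muddy smear, and the smallest fragments may give faint halos, so the reading needs magnification and a defined positive appearance.

I recommend replacing the paraffin mount. Spread all the debris from each dog thinly on water-dampened white filter paper, leave it for a fixed interval of about five minutes, and scan the coded sheet with a hand lens or stereomicroscope. Use your reference faeces, crushed and wetted alongside ordinary grit, as the comparison. Score a dog positive if at least one particle produces a spreading red-brown halo.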